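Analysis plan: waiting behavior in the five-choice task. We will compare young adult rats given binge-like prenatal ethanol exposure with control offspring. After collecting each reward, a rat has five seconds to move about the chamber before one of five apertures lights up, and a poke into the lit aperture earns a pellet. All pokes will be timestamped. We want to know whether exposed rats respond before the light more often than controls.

The main outcome will be premature responses, defined as entries into any of the five apertures during the wait before the light.

Entries alone can be insufficient when a rat must keep its nose in a center port until the cue. Where leaving that port only pauses the timer, rats heavily exposed to ethanol before birth pull out and return more often than controls, without a clear increase in early reward-port entries. Such a task needs a separate count of hold breaks. Our rats move freely throughout the wait, so they have no hold to break, and an early aperture entry is exactly the behavior we are asking about.

For each rat, we will divide trials ending in a premature response by all trials started. We will compare groups with a binomial mixed model containing exposure, sex and their interaction, with random effects for litter and rat. Exclusion rules will be fixed before the group codes are opened. We will report the exposure effect on premature entries, with its confidence interval, as the primary result.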